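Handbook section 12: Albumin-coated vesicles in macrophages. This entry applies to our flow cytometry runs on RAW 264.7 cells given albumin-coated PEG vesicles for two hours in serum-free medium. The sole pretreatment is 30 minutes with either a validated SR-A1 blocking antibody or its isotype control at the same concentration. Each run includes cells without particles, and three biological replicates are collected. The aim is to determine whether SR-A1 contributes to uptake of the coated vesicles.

1. Check the blocker. Saturating fucoidan can boost bare polymersome uptake and obscure inhibition, which makes a bare-particle comparison necessary. These runs use only antibodies, so the standard analysis applies.
2. Subtract the matching cell-only median from each sample, because cells have their own fluorescence.
3. Divide the blocking-antibody value by the isotype value within each replicate, since the isotype accounts for nonspecific antibody effects.
4. Test the log ratios against zero, which preserves the pairing. A reproducible decrease supports a contribution from SR-A1.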